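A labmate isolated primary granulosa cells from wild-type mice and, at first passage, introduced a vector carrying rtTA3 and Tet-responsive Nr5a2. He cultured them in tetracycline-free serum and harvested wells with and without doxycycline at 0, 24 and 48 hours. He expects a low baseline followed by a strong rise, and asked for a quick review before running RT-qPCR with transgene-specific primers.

His expectation is sound. A Tet-On vector can be fully active before treatment when the host already makes tTA, as happens in lines immortalized with a Tet-Off system. These are primary cells from wild-type animals, so they carry no such activator.

He should proceed, anticipating roughly 10- to 100-fold induction. At each time point, he can subtract reference Ct from transgene Ct to get ΔCt and calculate 2^(untreated ΔCt − treated ΔCt). The untreated wells serve as uninduced controls, subject to the routine check that their expression is comparatively low.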